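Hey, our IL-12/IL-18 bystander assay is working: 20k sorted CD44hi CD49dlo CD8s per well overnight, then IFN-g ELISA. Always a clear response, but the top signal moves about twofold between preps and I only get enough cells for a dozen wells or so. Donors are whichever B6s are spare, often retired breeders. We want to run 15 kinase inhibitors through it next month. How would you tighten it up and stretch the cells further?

I'd pool donors, use fewer cells per well and normalize to each prep's DMSO control, which should absorb most of that twofold shift.

- Pool spleens and nodes from three or four age- and sex-matched mice, enriching CD8s by negative selection before sorting.
- Sort Ly49-negative cells (clone 14B11), especially from retired breeders. Your gate includes Ly49+ regulatory CD8s, which peak in middle age and may dilute IFN-g unevenly between preps. That may not hold in your assay, so test both fractions once before sacrificing yield.
- Pilot 2,500, 5,000 and 10,000 cells in 50 to 100 microliters in round-bottom wells, using half-area ELISA plates. At 5,000, your current yield gives 48 wells before Ly49 exclusion.
- Titrate IL-18 against 10 ng/ml IL-12 to about 80% of maximum, then freeze single-use aliquots.
- Pretreat for an hour at 0.1 and 1 micromolar in duplicate, with DMSO at 0.1% throughout. That's about 72 wells including vehicle and unstimulated controls.

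Check viability on the leftover cells, since toxicity mimics inhibition, and confirm hits with dose curves in three independent preps.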